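Can more reagent leave you with less to work with? It can when isolating nuclei from frozen shrimp digestive gland. Thawing in buffer has already freed them, so the detergent meant to improve release can reduce the usable yield, probably by attacking the bare nuclei.

It can also happen when acetoacetate-bearing polymers are crosslinked with diaminopropane. Well beyond matching proportions, extra linker makes a material that softens at a lower temperature, probably because it uses up attachment sites in small rings. The chemistry differs, but each process has a point beyond which treatment undoes its purpose.

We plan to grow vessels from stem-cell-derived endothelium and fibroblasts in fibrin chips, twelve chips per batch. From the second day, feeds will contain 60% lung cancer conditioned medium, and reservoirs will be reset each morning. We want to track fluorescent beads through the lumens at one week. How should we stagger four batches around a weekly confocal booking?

The timetable assumes that a heavy dose will deliver usable product. Conditioned medium is our reagent, and open vessels are our intact nuclei or joined chains. Colorectal medium at half or more increases tumour-associated marker expression, yet makes networks too distorted to perfuse dependably. At two-thirds, cultures often pull off the chamber walls. That limit is qualitative and untested for these cells, but 60% could waste all four bookings. Some conditioning is needed, so adjust it as you would the linker, and give the first booking to a pilot.

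1. Seed seven days before imaging, in complete medium.
2. At 24 hours, withdraw supplemental VEGF and FGF. Keep them in a comparison set, since some labs get perfusable unconditioned networks that way.
3. From 48 hours, test one-third conditioned medium, a lower fraction and matched cell-free medium on both schedules.
4. On day seven, record vessel shape and passage of 70 kDa dextran.
5. Seed weekly batches only once a condition gives altered vessels that perfuse reliably.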